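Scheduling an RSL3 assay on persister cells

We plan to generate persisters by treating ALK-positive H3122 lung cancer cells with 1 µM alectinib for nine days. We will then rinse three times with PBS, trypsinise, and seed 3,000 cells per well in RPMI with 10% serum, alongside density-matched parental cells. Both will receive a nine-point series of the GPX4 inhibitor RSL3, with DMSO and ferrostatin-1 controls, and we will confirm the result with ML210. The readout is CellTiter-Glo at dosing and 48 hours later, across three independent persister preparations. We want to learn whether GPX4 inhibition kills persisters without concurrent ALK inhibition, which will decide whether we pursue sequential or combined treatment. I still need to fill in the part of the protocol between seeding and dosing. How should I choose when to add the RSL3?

Three PBS rinses and trypsinisation will remove alectinib from the medium, but they won't instantly end ALK inhibition. Alectinib is lipophilic and can linger in cells, and signalling needs time to recover. Cells given RSL3 straight after seeding could therefore die from what is effectively combined treatment, and the fall in ATP would look just like success for sequential treatment. Ferrostatin-1 rescue and agreement with ML210 would support ferroptosis in either case.

Waiting has its own cost, because the persister state is reversible. After several days without drug, the cells may be cycling again and have lost their GPX4 dependence. A negative result then wouldn't distinguish a need for concurrent alectinib from a missed window. The usual overnight attachment could fall on either side of that transition, so I wouldn't let one interval decide your strategy.

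Other worries are largely covered. Your reading at dosing helps separate net cell loss from slower growth, and ferrostatin-1 should expose ATP loss unrelated to lipid peroxidation. Matching density at seeding helps too, although parental cells will outgrow persisters during a longer wait. Since crowding protects against ferroptosis, that could exaggerate persister selectivity at later times.

I would make the interval an experimental variable, dosing at about 6, 24, 48 and 96 hours after washout, each with its own baseline plate and with parental seeding adjusted to match density at dosing. At every interval, include persisters replated identically but kept in 1 µM alectinib. They provide the combined treatment comparison and share any stress from trypsinisation. Also collect parallel wells for phospho-ALK at each dosing time, so that you know when inhibition has actually ended.

If ferrostatin-sensitive killing persists after phospho-ALK has recovered, sequential treatment is worth pursuing, and the series tells you how long the window lasts. If killing fades as signalling returns but holds in maintained alectinib, favour the combination. I am fairly confident this will separate the practical options, though I can't predict which will win.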